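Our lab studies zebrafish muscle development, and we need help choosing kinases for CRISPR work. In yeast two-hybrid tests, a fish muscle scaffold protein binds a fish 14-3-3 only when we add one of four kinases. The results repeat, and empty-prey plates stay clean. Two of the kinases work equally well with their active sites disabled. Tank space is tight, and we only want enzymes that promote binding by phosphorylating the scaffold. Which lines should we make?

Test all four in cultured cells before choosing. A disabled kinase may still clasp the scaffold and 14-3-3 together, which can be enough for full yeast growth. Its active form might phosphorylate the scaffold too, so those two hits are still undetermined.

Transfect mammalian cells with the fish scaffold plus each active kinase, its disabled counterpart or empty plasmid. Use replicates and check that expression is similar. For phosphorylation, stain the immunoprecipitated scaffold and calculate phosphoprotein signal over total protein signal. For binding, use immobilized recombinant 14-3-3 on equivalent lysates and calculate recovered scaffold over input.

Give tank space to kinases whose active form increases both numbers over both controls, beyond replicate variation. If too many qualify, start with those that needed activity in yeast and do not co-immunoprecipitate with 14-3-3. A flat stain means only "not detected", as one site can escape notice.

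Little is known about how frequently yeast misleads in this way. These assays check your own hits, and the fish will test whether the endogenous kinases matter.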